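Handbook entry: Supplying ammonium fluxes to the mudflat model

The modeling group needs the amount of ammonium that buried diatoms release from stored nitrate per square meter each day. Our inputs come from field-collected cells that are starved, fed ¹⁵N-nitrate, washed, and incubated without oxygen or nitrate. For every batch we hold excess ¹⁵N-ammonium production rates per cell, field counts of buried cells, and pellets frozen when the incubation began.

These rates arise from stores in which tracer has mixed with nitrate that survived starvation, so they capture only part of the release.

1. Measure f = ¹⁵N-nitrate / total nitrate in at least three starting pellets, because even nearly pure tracer may label only half the store.
2. Divide the labeled rate by f to include unlabeled ammonium. This holds while no outside nitrate enters the cells.
3. Only then multiply by buried cells per square meter. At f = 0.5, skipping the division would halve the flux and send the modelers seeking another ammonium source.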